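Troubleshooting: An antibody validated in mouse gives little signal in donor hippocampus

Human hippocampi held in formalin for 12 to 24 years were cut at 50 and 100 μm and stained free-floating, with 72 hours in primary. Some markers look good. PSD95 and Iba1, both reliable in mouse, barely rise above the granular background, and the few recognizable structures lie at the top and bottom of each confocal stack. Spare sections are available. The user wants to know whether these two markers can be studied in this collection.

**Likely cause:** Too little antibody may have reached the interior, through depletion or slow movement in cross-linked tissue. The result resembles epitope loss, so judging from one incubation discards usable antibodies and misses deep structures.

**Remedy:** Supply fresh primary repeatedly. Step 4 matters most, and neither antigen retrieval nor clearing is required. Reserve about eleven days.

1. Place unstained sections in PBS under ultraviolet light for 18–24 hours to dim the autofluorescence. Use a tissue culture hood or a 30-watt lamp.
2. Treat with 0.3% Triton X-100 for 30 minutes. Block for two hours in the same solution plus 2% horse serum.
3. Add primary in blocking solution at an ordinary dilution, such as 1:200–1:250, and shake for 72 hours at 4 °C.
4. Discard that solution, make up new primary and incubate for a further 72 hours. Begin with two rounds altogether for 50 μm sections and three for 100 μm sections.
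5. Wash, then incubate in secondary for two hours at room temperature. Give 100 μm sections a second, fresh application.

**Verification:** Run adjacent sections through one, two and three rounds, including the 24-year specimen and controls without primary. Acquire stacks with unchanged settings, subtract background and plot signal against depth. Low signal between two bright faces points to incomplete penetration. A continuous fall with distance from the objective points to optical loss. Adopt the smallest number of rounds that labels the expected structures evenly throughout.

**If three rounds fail:** Switch to a different antibody for that protein. Some Iba1 and GFAP antibodies succeed in mouse yet fail in archived human brain, where others work well.

**Limits:** Experience is narrow, mainly qualitative and mostly at 50 μm. Confirm each antibody at 100 μm, and regard anything thicker as untested. Renewal has not been shown to beat more concentrated primary or one equally long incubation.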